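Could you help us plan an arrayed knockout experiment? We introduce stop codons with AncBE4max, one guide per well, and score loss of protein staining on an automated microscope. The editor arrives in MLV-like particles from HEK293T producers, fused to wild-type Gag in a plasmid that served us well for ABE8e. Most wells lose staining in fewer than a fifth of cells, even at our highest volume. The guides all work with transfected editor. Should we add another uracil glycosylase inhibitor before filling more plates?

The usual response is to keep the trusted backbone and modify the editor, but that assumes enough editor reaches the cells. Yours is translated as a single chain with Gag, whose viral coding sequence can hold back the entire fusion. Your transfection control bypasses that problem, and a rapid enzyme like ABE8e may tolerate it. Extra volume may not compensate, since the helper also makes empty particles that could compete for entry. I would proceed as follows.

1. Replace the fusion's Gag DNA with a human codon-optimized version encoding the same protein. This is the important change, and it can give roughly double the packaged AncBE4max.
2. Keep your editor sequence, tag, cleavage site, and export and localization signals. Use your current Gag-Pol helper unaltered.
3. Make old and new particles on the same day, starting from 1,125 ng fusion, 3,375 ng helper, 400 ng envelope and 4,400 ng guide plasmid per 75 cm² flask.
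4. Run Cas9 and p30 ELISAs, and divide editor by p30 to assess loading. For dosing, use particles = 0.2 × p30 molecules / 1,800. This assumes that a fifth of the p30 is particle-associated, at 1,800 copies per particle.
5. Image a dilution series of each version. Then compare equal particle doses for several guides, treating each target as its own pair, and confirm the edits by sequencing.

If loading and knockout improve together, you were short of editor and should use the new construct for the array. If loading does not move, check fusion expression and adjust its ratio to helper. If loading alone improves, investigate guide loading, cargo release, deaminase activity and uracil repair, where your extra inhibitor might help.

I cannot tell you that recoding beats an extra inhibitor, and experience across cell types is thin. Let the pilot plate decide, and record the formulation beside each knockout rate.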